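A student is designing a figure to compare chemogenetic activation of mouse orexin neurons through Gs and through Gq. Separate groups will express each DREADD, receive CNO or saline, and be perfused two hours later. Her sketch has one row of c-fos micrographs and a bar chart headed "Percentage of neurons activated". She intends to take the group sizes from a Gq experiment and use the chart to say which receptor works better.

Question 1. Would a shorter Gs bar show that the Gs receptor works less well?

No, because the two pathways need not register on the same marker. In mouse AgRP neurons at two hours, Gq-DREADD activation produces strong c-fos with no detectable rise in phosphorylated CREB (pCREB). Gs-DREADD activation raises pCREB with no detectable rise in c-fos, perhaps because CREB phosphorylation alone is insufficient to induce it. That Gs receptor nevertheless drives days of feeding. Should orexin neurons behave similarly, her chart would present a working receptor as a failure.

Question 2. What should she do before committing the cohort?

She should find out which marker reports each receptor in orexin neurons, with pCREB as the first candidate for Gs. For each receptor, she gives about three mice CNO at 1 mg/kg intraperitoneally and three saline, then collects tissue at two hours. All should have free access to food and be treated at the same time of day. She stains adjacent sections for both markers alongside known positive tissue, immunostaining the receptor's tag if it is faint. For each mouse, she scores the percentage of receptor-positive cells containing each marker.

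If pCREB responds, its CNO-minus-saline difference and its variation between mice set the size of the Gs groups. The Gq c-fos effect cannot supply that number. She uses c-fos to judge Gs signalling only if the pilot shows that it tracks activation, and she excludes no mouse merely for lacking it.

Question 3. How should the figure be laid out?

It needs a pCREB row and a c-fos row, each showing both receptors with CNO and saline, plus reporter-only mice given CNO. Each plotted point should represent one mouse, and each axis should name its marker. She should drop the heading "Percentage of neurons activated" and judge each receptor against its own controls, using the marker that her pilot supports.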